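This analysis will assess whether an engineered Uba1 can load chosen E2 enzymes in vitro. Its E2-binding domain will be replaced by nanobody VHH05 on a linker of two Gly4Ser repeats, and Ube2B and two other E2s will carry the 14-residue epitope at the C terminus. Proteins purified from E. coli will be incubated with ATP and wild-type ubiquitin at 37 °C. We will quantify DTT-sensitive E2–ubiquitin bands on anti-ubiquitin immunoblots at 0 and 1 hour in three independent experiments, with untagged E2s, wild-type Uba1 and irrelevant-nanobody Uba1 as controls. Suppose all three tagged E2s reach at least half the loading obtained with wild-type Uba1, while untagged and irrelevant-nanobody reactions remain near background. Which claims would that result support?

Your ubiquitin is first adenylated, then attached to Uba1's catalytic cysteine, and finally passed to the E2. It could stay on Uba1, hydrolyse off or move onto a lysine. Uba1 adducts run much higher, and lysine conjugates resist DTT, so a DTT-sensitive band at the E2–ubiquitin size reports the thioester you want. Discharge would only lower that signal, and E. coli contributes no ubiquitin E1.

The handover is where tag position could matter. Uba1 normally recognises the E2's N-terminal helix, so a C-terminal tether might present it poorly. However, the flexible linker allows reorientation, and a serious mismatch would prevent the loading you are supposing for all three E2s. A modest slowing could go unnoticed, since a one-hour endpoint may be near a plateau.

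You could therefore claim that VHH05 functionally replaces Uba1's E2-binding domain, charging these three C-terminally tagged E2s with native ubiquitin in vitro to at least half the wild-type level at one hour. The untagged and irrelevant-nanobody controls show that loading depends on the epitope and its matching nanobody, and three successes suggest the approach is portable. The result would not establish equal kinetics, compatibility with every E2, downstream transfer with E3s or selectivity in cells.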